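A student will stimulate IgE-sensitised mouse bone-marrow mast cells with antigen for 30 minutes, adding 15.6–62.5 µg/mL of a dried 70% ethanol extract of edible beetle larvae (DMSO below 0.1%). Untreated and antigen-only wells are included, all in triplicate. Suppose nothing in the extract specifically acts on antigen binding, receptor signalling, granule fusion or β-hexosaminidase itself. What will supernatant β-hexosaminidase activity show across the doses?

β-Hexosaminidase is stored preformed in granules, so cell damage can alter the readout without any specific effect on degranulation. Ruptured cells would leak enzyme and raise the signal, while poisoned but intact cells might secrete less. Either would require a substantial fraction of the cells to be injured very quickly, since antigen-driven release is largely complete within the first ten minutes or so and the whole exposure lasts only 30. That is unlikely with at most 62.5 µg/mL of a crude aqueous ethanol extract of edible larvae. This is a modest dose, spread across amino acids, sugars, salts, small peptides and some lipid, and DMSO below 0.1% is well tolerated.

Supernatant activity should therefore stay at about the antigen-only level at every dose from 15.6 to 62.5 µg/mL. All the stimulated wells should read well above the low spontaneous release of the untreated cells, with ordinary scatter among triplicates and no dose-dependent trend.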